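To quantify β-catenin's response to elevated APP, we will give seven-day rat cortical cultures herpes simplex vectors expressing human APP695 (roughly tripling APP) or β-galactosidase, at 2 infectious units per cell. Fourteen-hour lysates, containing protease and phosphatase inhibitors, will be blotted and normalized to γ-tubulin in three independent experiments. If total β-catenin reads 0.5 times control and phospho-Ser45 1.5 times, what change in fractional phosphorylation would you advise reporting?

The phospho-Ser45 band measures the amount of phosphorylated β-catenin, while the total band measures the pool it comes from. If APP halved that pool without changing fractional phosphorylation, both would read about 0.5. Your phospho signal is three times that expectation. γ-Tubulin cancels in the ratio, so a shift in the loading control could not create the difference.

Could something else supply the signal? Herpes infection can perturb kinases, but the β-galactosidase vector at the same dose accounts for that, and your inhibitors limit changes after lysis. A total antibody blocked by phosphorylation could exaggerate the ratio, but only if it recognizes that N-terminal region and much of the pool is modified. An ordinary C-terminal antibody avoids this.

Tripled APP might also do something that normal levels do not. That would matter for a claim about APP's physiological role, but your question concerns elevated APP, so such an activity is part of the response being measured.

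I would report an approximately threefold increase in Ser45 phosphorylation per unit of β-catenin relative to control (1.5/0.5), calculated within each experiment from bands in the linear range. Give both component changes alongside it. This is a relative change, and does not establish the absolute percentage phosphorylated or the degradation rate.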